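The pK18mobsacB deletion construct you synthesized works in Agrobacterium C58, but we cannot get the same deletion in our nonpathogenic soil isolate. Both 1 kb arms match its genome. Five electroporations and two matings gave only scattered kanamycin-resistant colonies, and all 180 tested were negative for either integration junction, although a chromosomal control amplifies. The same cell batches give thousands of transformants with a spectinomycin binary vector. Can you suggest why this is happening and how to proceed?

My best bet is that the colonies are kanamycin-resistant background, and true integration is too rare to see. A suicide vector must recombine before it is lost, so it can work in C58 yet fail in another readily transformed Agrobacterium. More screening is unlikely to help, so I'd switch to a replicating donor, which should allow more generations for recombination.

Put sacB and a red chromoprotein on a pVS1 backbone without T-DNA borders, and an FRT-flanked spectinomycin resistance and sfGFP cassette between your arms. Grow eight transformants overnight without antibiotics, then plate on M9 with 100 µg/mL spectinomycin and 10% sucrose. Restreak green colonies lacking red, since red ones retain the backbone. Success isn't assured in a new isolate, so confirm with primers outside both arms. Excise the cassette with an unstable Flp plasmid, leaving one FRT scar.

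Meanwhile, test a dozen existing colonies with nptII and sacB primers and a plasmid control, and plate cells without DNA.

- If the vector is absent, plate a realistic cell load on 50 to 400 µg/mL kanamycin or neomycin. Use the lowest clean concentration, or swap to spectinomycin.
- If present, suspect the junction PCR or surviving E. coli. Restreak, then test purified DNA with longer extension, checking each outside primer on wild type. If junctions remain absent, sequence one clone.

If the deletion must be scarless, scale up mating, which also reduces restriction losses. Mate a few mL each of washed, log-phase S17-1 donor and recipient on filters overnight at 28°C, and plate everything on selective AB glucose. Run C58 in parallel, and if only it yields integrants, extend the arms to 2 kb. Check sensitivity to 5 to 10% sucrose before resolving.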